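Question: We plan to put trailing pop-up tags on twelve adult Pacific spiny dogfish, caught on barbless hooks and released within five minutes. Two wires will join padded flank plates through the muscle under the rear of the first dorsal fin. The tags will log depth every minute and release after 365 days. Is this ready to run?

Best answer: You have a small, unending load carried by narrow supports in soft tissue. Such supports can inch through flesh, so an attachment that feels solid on deck may fail months later.

In Atlantic spurdog, wires in that muscle migrate out, probably under the tag's drag, and tags can be shed at six or seven months. Your species is untested, but I suspect you would lose much of the second half-year.

I would first move the plates forward, so that the front wire crosses the cartilage at the base of the first dorsal spine. Dissect a carcass of matching size to find a path that misses both the hard spine and the vertebral column. The rear wire can stay in muscle. To learn whether this holds in your fish, inspect recaptures for wire movement, and see whether tags that surface early still carry their plates.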